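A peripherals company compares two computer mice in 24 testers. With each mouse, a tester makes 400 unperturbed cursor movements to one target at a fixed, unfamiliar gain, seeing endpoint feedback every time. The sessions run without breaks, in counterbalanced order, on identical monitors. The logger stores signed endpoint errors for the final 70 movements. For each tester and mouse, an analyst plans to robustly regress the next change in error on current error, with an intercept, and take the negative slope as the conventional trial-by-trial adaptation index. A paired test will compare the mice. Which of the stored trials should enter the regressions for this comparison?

Your logger holds movements 331 to 400, and the index is meant to describe how errors change from one movement to the next once performance has settled. The main reason to exclude trials would be initial learning of the unfamiliar gain, since a steadily shrinking error would mix acquisition with ongoing correction. Here, each tester has already made 330 movements to one target with feedback every time. That should be ample, including for unlearning the previous mouse, so searching for a plateau within the stored block would gain little.

Running without breaks could produce some fatigue, but it also means there are no restarts within that block. Counterbalancing spreads order effects across the mice, and nothing you describe suggests a point at which late trials become unusable. The intercept absorbs a constant aiming bias, while robust fitting limits the influence of occasional slips. Removing large errors by hand would discard useful variation and could shift the slope.

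The link from slope to actual correction is looser. Current error appears on both sides of the regression, so independent noise alone yields an index near one, even without learning. A mouse with noisier tracking could therefore score differently with no change in the tester's correction strategy. That is a property of the conventional index you have chosen, and no selection of trials would remove it. Shortening the series would only increase sampling variation and small-sample bias.

Equal windows at the same stage of practice give you comparable estimates, and the paired test properly treats the 24 testers as the independent units.

Use all 70 stored trials for every tester and mouse, giving 69 consecutive pairs per regression, and run the paired comparison as planned. I am confident that this is the appropriate window for the conventional index.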